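How much of its past does a cell take into my assay? Today I read that Acinetobacter baumannii coats glass far more heavily when its starter culture has stood still than when it has been shaken. Matching the cell density doesn't remove the difference, which probably comes from signals that built up in the starter.

I also read that Pseudomonas aeruginosa, after a short wait in buffered saline, can be badly undercounted on rich agar with triclosan, which it ordinarily tolerates. That one is unexplained. Both times, a step regarded as mere preparation leaves a state that decides the readout.

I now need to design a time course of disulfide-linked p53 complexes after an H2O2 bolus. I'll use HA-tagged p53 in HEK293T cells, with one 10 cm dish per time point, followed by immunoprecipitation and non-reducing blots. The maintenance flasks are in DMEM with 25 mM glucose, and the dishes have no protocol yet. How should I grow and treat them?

The days before the bolus are my starter culture, or my wait in saline. If I copy the maintenance recipe, I'll get almost no complexes and might call the time course flat. I couldn't deduce that from bacteria. It's a particular finding about p53, thinly documented, and probably due to glucose-fed NADPH keeping thiols reduced.

The saline example might tempt me to try a quick buffer swap, but exposure in PBS doesn't restore this signal. I'll grow the dishes in DMEM with 5.6 mM glucose, 10% serum and 2 mM glutamine, and keep them in low glucose for the bolus. First I'll compare overnight with several days of adaptation, alongside high-glucose and untreated dishes. I'll sample early, and use 200 µM diamide at 15 minutes as the benchmark that the low-glucose signal should approach.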